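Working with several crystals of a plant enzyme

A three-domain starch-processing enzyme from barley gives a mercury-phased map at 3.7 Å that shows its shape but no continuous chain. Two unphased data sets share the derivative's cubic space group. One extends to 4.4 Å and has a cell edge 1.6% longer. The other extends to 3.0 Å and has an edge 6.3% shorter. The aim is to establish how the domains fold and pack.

Begin cross-crystal averaging with the closer cell, despite its lower resolution. Strong shrinkage can signal domain movements, which one rigid operator cannot describe, so averaging with the sharper crystal may blur the map. Mask tentative helices and refine a near-identity operator against the 4.4 Å amplitudes. Afterwards, cut out each domain's improved density and place it separately in the 3.0 Å crystal by molecular replacement. This order has limited evidence behind it, and a rigid molecule may tolerate large cell changes, so verify that connectivity improves.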